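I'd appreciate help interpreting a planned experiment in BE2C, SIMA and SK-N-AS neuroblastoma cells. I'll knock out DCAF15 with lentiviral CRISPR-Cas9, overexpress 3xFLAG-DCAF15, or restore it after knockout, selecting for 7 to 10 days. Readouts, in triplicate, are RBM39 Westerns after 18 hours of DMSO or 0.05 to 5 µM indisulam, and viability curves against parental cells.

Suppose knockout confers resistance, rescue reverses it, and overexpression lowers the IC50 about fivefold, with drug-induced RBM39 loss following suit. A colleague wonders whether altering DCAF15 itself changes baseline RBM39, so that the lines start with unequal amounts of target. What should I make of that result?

Let's draw DCAF15 on one side and RBM39 on the other. Your colleague's idea is reasonable, because changing a ligase receptor often changes the abundance of its substrates. Here, though, indisulam forms part of the binding interface, and without it the two proteins have little affinity. RBM39 also buffers its own level by regulating its splicing. We therefore expect little baseline change, even after 7 to 10 days of selection.

How big would a change need to be? To explain our results, knockout would have to raise RBM39 substantially and overexpression lower it, probably severalfold. We would see that by comparing the DMSO lanes on one blot, normalised to loading. Even then, extra starting protein would not readily explain why drug-induced loss disappears with knockout and returns with rescue.

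So we should take the result at face value: indisulam sensitivity in these lines requires DCAF15-mediated degradation, with RBM39 loss tracking the response. Rescue argues against a CRISPR off-target effect, and the fivefold IC50 shift suggests that DCAF15 is limiting in parental cells. We can expect similar baseline RBM39 across the derivatives of each line, and show your colleague the DMSO lanes to confirm it.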